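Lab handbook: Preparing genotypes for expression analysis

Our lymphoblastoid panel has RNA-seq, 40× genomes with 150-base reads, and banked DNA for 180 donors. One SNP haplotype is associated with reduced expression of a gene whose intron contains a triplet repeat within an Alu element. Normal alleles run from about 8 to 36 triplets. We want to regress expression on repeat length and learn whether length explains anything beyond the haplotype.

Measure the repeat by deep long-read amplicon sequencing in every donor entering the regression. At an Alu-embedded repeat, ExpansionHunter and HipSTR can disagree with amplicons in most carriers of longer normal alleles, even though those alleles fit within a read. Few reads cross a long allele with enough flank to anchor it. The resulting errors can track haplotype and distort the effect you want to estimate.

1. Assign SNP haplotypes from the genomes and choose informative donors. Short reads suit this task.
2. Retrieve DNA for everyone chosen. Retesting only doubtful calls is unsafe because a missed allele can look like a clean homozygote.
3. Run long-range PCR from unique flanking sequence to avoid amplifying other Alu copies. Record gel sizes as a cross-check.
4. Purify and sequence the products. About 3,000 nanopore reads through the repeat per donor can support a consensus for each allele, although the minimum is unknown.
5. Use one basecalling model throughout, since switching can shift counts regardless of depth.
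6. Genotype with a long-read caller such as TRGT, keeping repeat boundaries fixed so that counts are comparable.
7. Inspect reads, especially where calls conflict with the gel or haplotype. PCR can stutter and favor shorter products. Two short alleles in a carrier of a long-allele haplotype suggest dropout, though rare recombinants occur.
8. Size a subset by capillary fragment analysis before treating counts as exact or as a benchmark. A consistent pipeline can still be consistently off.

Evidence for the short-read problem is narrow, so your locus may behave better. Before substituting any short-read method, compare it with validated amplicon counts in a few dozen donors enriched for longer alleles. Score exact agreement for both alleles, missed alleles, and signed error by length. Where neither DNA nor long reads are available, report lengths as approximate.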